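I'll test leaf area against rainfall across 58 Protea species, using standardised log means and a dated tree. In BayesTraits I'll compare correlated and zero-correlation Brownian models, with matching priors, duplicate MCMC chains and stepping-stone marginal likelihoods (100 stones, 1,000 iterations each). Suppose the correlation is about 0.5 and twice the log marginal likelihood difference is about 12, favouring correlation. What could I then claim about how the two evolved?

If this conclusion proved wrong despite agreeing chains, I would first look at the marginal likelihoods, since good posterior mixing doesn't guarantee accurate stepping-stone estimates. But reducing your 12 to weak evidence, around 2, would take an error of about five log units in the difference. For such small Brownian models, 100 stones of 1,000 iterations should give errors well below that, and repeating the stepping-stone runs will show their spread. Your numbers also fit together: a correlation of 0.5 across 58 species gives a likelihood-ratio statistic of roughly 17, which a reasonable penalty for one extra parameter would bring near 12.

The other thing both chains share is the tree. A very short branch between dissimilar sister species could give one contrast excessive weight. It would have to supply much of the covariance to overturn your result, and nothing you describe suggests that. A plot of the standardised contrasts would reveal it.

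You can therefore claim very strong evidence, on the conventional scale where values above 10 qualify, that leaf area and rainfall niche evolved in a correlated way under Brownian motion. The Bayes factor is about 400. Lineages that shifted into wetter climates tended to acquire larger leaves, after accounting for shared ancestry, with about a quarter of the variance in change shared. Report the correlation with its credible interval. This is consistent with adaptation to rainfall, but it doesn't establish which changed first, or that rainfall itself was the cause.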